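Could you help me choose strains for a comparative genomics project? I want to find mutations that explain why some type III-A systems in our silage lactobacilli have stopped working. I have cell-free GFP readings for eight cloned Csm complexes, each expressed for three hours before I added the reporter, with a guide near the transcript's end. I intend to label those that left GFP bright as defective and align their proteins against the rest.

Bright wells can come from fully functional Csm. Pre-expression, though helpful for Cascade, can wipe out Csm repression, and a late target can hide it too. Your alignment could end up explaining assay conditions, so settle the labels first.

Most importantly, retest with no delay between plasmids. Give each system several early-transcript guides whose target flanks cannot pair with the crRNA tag, plus nontargeting and template-strand controls. Combine 1 nM Csm-Cas6-array plasmid with 0.5 nM reporter, adding 0.2 nM polymerase plasmid and 0.5 mM IPTG for inducible T7. From each 12 µL reaction, read two 5 µL wells straight away for 16 hours at 29°C.

Score endpoints as (targeting − blank)/(nontargeting − blank), blanking on mix alone. Use Welch's t-test over three independent experiments, expecting template-strand values near one.

Label repressors "active in extract" and the others "unresolved". These defaults have been little tested across species, so check both schedules with a guide that works. Seek independent evidence of lost function before attributing it to any mutation.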